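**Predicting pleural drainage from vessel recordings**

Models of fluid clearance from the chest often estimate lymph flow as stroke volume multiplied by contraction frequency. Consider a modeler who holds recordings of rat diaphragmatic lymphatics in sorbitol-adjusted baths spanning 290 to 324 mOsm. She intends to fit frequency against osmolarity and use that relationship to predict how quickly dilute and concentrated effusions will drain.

The essential step is to obtain the frequencies again with mannitol as the adjustable solute. Exchanging 16.5 mM glucose for sorbitol slows these vessels by about a fifth at constant osmolarity, and exchanging 33 mM roughly halves their rate. A curve fitted to sorbitol baths is therefore probably too steep, and every drainage prediction inherits the error. Rescaling to baseline leaves it in place.

Before collecting replacements, compare the working glucose concentrations with about 5 mM, as high glucose inhibits some lymphatics. Then hold glucose at 16.5 mM and calculate the addition as mannitol (mM) ≈ target osmolarity − measured base osmolarity. Verify that the mannitol control behaves like a non-suppressive glucose-only bath of equal osmolarity.

Agreement lasts about 20 minutes, so tissue must equilibrate in the glucose-only bath. Each specimen then supplies a 5-minute mannitol baseline and one challenge, counted each minute against time-matched controls. Fit peak and late responses separately.

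These fits describe acute behavior only. Predictions over hours require separate validation, and high mannitol doses may not be wholly inert.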